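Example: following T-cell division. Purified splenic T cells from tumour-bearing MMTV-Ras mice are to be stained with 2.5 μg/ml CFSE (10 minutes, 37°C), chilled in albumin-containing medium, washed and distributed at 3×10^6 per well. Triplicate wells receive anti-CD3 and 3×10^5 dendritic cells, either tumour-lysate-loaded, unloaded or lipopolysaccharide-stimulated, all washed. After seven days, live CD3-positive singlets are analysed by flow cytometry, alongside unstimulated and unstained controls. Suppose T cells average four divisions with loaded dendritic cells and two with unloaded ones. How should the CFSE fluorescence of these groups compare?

CFSE enters cells as a diacetate, becomes fluorescent when esterases cleave it, and binds covalently to intracellular proteins. Some signal disappears in the first day or two as unbound dye and short-lived proteins are lost. The remainder is fairly stable and is shared between daughter cells, so each division roughly halves the fluorescence per cell.

Could the groups differ in brightness before dividing? They come from one stained, washed suspension, so their starting labelling is the same. Early loss occurs in both, and both receive anti-CD3, so any remaining difference in protein turnover should be small beside two extra halvings. The unstimulated control marks the undivided position on day seven.

Two divisions leave about one quarter of that undivided signal, and four leave about one sixteenth, which should still be above the unstained background. **T cells cultured with loaded dendritic cells should therefore be about fourfold dimmer** than those cultured with unloaded cells, comparing geometric means. Their histogram will lie about two generation peaks further left, reflecting greater proliferation.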